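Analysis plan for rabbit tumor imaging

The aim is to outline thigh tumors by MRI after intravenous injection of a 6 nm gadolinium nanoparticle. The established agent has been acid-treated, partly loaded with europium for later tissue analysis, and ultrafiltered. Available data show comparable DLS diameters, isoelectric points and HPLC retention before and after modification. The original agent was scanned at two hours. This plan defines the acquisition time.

Scan timing will be established afresh. Routine characterization can conceal a 1–2 nm change that slows renal filtration and leaves blood bright. Both agents will therefore be sized by Taylor dispersion analysis. Regardless of that result, blood, tumor and muscle metals will be measured at the imaging dose at 1, 2, 4 and 24 hours and 7 days, with at least three rabbits per agent and time. The selected time will combine cleared blood with high tumor retention. Supporting evidence is slight and comes from mice, so no delay is assumed.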